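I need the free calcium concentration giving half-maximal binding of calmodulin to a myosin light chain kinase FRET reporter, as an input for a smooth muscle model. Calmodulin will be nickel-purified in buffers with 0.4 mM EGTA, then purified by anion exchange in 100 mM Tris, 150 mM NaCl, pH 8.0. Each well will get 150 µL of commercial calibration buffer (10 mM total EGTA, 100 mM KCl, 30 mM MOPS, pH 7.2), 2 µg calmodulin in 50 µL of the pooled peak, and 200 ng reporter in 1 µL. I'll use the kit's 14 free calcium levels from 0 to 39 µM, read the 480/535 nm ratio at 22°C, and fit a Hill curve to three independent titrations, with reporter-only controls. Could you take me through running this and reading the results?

The obvious reading is that 10 mM EGTA clamps free calcium, so the Hill midpoint against the kit's values is your answer. Carried-over EGTA hardly threatens this, since even 0.4 mM would contribute only 0.1 mM against 7.5 mM, and dilution alone preserves the calcium-to-EGTA ratio.

The Tris is what could undo it. Each well receives 5 µmol of Tris at pH 8.0 against only 4.5 µmol of MOPS, which should raise the pH to roughly 7.6. EGTA releases about two protons on binding calcium, so a rise of 0.4 units tightens its binding roughly sixfold. Free calcium will fall by about that factor across most of the series. You could get a smooth, reproducible curve with a midpoint several times too high, and reporter-only controls would not reveal it.

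Dialyse or desalt the calmodulin into 100 mM KCl, 30 mM MOPS, pH 7.2. Check the pH of scaled-up mock mixtures at 22°C, calculate free calcium for the final composition, and ideally verify it with a calcium indicator. Then read the wells once the ratios are stable, correct against matched reporter-only wells, and fit each titration separately, confirming both plateaus. Report the mean midpoint and its spread alongside the calmodulin concentration, roughly 0.6 µM, because the midpoint depends on it.

As written, the kit's calcium values do not hold, so exchange the buffer before generating a number for your model.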